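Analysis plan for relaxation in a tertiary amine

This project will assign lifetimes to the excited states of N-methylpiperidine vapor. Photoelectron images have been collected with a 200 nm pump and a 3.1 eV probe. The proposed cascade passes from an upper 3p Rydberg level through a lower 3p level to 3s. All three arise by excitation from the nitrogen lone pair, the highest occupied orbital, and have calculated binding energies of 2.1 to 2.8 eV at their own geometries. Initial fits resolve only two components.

Detectability. An absent component can conceal a slow step when the intermediate has a deeper hole than its neighbors, because it then ionizes mainly to a higher cation state that the probe may not reach. Here all three states share the lone-pair hole and correlate with the cation ground state. Subtracting their binding energies from 3.1 eV gives electron energies of 0.3 to 1.0 eV. The proposed intermediate is more weakly bound than 3s and therefore has more energy to spare. The existing probe is adequate, and no additional measurement is planned.

Fitting. We will integrate the 3p and 3s regions separately and fit a sequential model convolved with the measured cross-correlation. Agreement between the 3p decay and the 3s growth will be taken as support for population transfer. A third component will be retained only if it removes systematic residuals reproducibly across scans.

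Reporting. If two components suffice, we will give both lifetimes with uncertainties and describe transfer within the 3p manifold as unresolved, owing either to rapid decay or to spectral overlap.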